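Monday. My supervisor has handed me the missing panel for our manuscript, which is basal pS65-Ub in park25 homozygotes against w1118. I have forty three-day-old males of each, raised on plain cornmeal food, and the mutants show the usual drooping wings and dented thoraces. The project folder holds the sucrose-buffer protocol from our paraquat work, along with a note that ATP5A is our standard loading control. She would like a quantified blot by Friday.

Those dented thoraces in untreated nulls point to chronically degenerating muscle, full of swollen, ruptured mitochondria. That is where the pS65-Ub will be. The sucrose protocol isolates mitochondria, which works after paraquat but would miss much of this accumulation. Perhaps the giant organelles drop out in the clearing spin, or perhaps they fragment and stay suspended. That remains unresolved. ATP5A wouldn't warn me either, because the affected mitochondria are depleted of it. I could get beautifully even marker bands and a false negative.

I'll lyse the males whole instead, making four tubes of ten per genotype. Each gets 180 µL of cold RIPA, protease and phosphatase inhibitors, and 1.4 mm ceramic beads. I'll beat for 10 seconds three times, cooling in between, and allow 10 minutes on ice. Only then will I centrifuge, at 21,000 × g for 5 minutes and again for 10.

I'll run 30 µg per lane and use total protein as the denominator. A USP2-treated mutant aliquot will show which signal is really ubiquitin.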